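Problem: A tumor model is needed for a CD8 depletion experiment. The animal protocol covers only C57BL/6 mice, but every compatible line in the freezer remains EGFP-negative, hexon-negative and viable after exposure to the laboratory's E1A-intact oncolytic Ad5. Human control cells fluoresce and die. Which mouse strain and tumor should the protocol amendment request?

Check E1A before amending anything. Mouse cells can stall after early viral expression and stay dark, yet raise MHC I and CD80 and respond in vivo. Infect at 0, 10, 100 and 1,000 PFU per cell and blot at 24 and 48 hours, including permissive human cells and an immediately washed carryover control. Keep every line with new E1A, rejecting only those negative at the highest dose when the human control works. The supporting evidence covers one line and backbone, so confirm that your tumor responds before depleting CD8 cells.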